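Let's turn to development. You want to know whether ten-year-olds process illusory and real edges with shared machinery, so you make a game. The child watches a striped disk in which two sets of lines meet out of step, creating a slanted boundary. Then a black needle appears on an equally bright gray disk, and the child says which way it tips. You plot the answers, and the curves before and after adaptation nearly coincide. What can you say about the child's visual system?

If you announce separate mechanisms, you may be mistaking a property of your display for a property of children. You changed the kind of edge, and you also took away the stripes. Aftereffects weaken when the background changes, however carefully you equate brightness, and a small one can all but vanish. Expressing it as a fraction of needle-to-needle adaptation preserves the problem, because that condition kept its background.

So keep the stripes behind the needle. That is the decision that matters most. Use the same disk and field luminance, with lines of the same orientation, thickness, spacing and luminance. Run them straight through, with no offsets, halfway between where the adapting lines lay. Keep the needle black unless you have piloted alternatives.

Could the crossings be responsible for what you find? Make another version with a clear channel, about 0.5° wide for a 0.1° needle, and scatter the line ends by up to 0.3° to avoid creating a new contour.

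Now add two deliberate mismatches at equal mean luminance. One is your gray disk. The other has short lines perpendicular to the stripes, equal in total length to those in the channel version, and jittered so that gaps give no clue to tilt.

Measure each child's baseline on all four, counterbalance the adaptation blocks, and include needle-to-needle adaptation for scale. With x as needle angle, fit P(clockwise) = 1/(1 + exp(−a(x − b))). Subtract each background's baseline b from its adapted b, then compare matched with mismatched shifts, child by child.

Perhaps stripes just make the game harder? Look for a lower slope a. Better still, cross two backgrounds between adaptor and test. Resemblance should help both matching pairs, while salience should favor a strong adaptor with a faint test.

Expect modest transfer at best. The evidence here is slim, so pilot the comparison in children before interpreting anything developmentally.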